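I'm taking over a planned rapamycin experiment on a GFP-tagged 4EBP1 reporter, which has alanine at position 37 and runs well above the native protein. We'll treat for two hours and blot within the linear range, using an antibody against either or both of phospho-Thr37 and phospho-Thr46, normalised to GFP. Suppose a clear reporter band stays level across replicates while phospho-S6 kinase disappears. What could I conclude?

Uneven expression is the obvious worry, but normalising to GFP handles it. More interesting is a detector that accepts several states, since a decline in one can be repaid by growth in another. With wild-type 4EBP1, molecules going from two phosphates to one keep binding, and it takes peptide capture and mass spectrometry to count those forms separately with this antibody.

That concealment needs two usable sites. Alanine cannot be phosphorylated, so this reporter has only Thr46, and losing that phosphate means losing the signal. I can read the Western normally: within its precision, this treatment would have left the reporter's Thr46 phosphorylation unchanged.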